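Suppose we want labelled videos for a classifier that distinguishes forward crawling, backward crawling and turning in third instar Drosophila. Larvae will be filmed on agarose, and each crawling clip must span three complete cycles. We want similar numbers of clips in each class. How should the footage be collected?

The three-cycle requirement is the critical detail. Free larvae move backward for under 1% of their time, so an hour of video holds less than 36 s of reversal. Those seconds come in fragments that rarely exceed two waves, and almost none will qualify.

We therefore need longer bouts. Dental floss tied around the thorax supplies them, and the quoted range of 3–10 waves fits our clips. Use one filament, initially snug enough to indent without cutting, and film for 1–2 min with it on. To establish the yield in our stock, first record about ten larvae for 2 min each before, during and after tying, requiring three-wave bouts and normal movement after release.

A classifier could learn to recognise the floss, so its inputs should be limited to abdominal band spacings. Induced runs also might differ from natural ones, which makes spontaneous reversals valuable test material.

Once the pilot passes, we will fill the backward class from tied larvae, label those clips as induced, and reserve spontaneous examples for evaluation.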